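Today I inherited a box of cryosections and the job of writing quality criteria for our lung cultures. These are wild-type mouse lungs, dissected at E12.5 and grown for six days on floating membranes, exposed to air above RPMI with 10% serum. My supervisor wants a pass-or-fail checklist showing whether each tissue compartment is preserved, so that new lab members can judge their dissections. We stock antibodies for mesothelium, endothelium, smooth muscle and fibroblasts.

What does a good day-six explant actually look like? I am tempted to copy the embryo and require a continuous WT1 or ALDH1A2 rim. But neither marker is dependable after this long in culture, so that rule could fail perfectly good dissections. Accepting either of the two would not rescue it, and I cannot count on the upper surface just because it never touched the membrane.

So I will define normal from the cultures themselves. First I will test every antibody on several independent day-six controls. The same run needs identically processed, uncultured E14.5 lung. If that shows a clean rim and the explants do not, culture is the likely explanation.

Next I will keep only markers that label the right structures reproducibly. ACTA2 and TAGLN should work for smooth muscle, and POSTN for fibroblast matrix. S100A4 may be usable, provided I do not demand its whole embryonic pattern. For vessels I will start with EMCN, since KDR can fail while the endothelium is still there. That is also a good reason not to equate a lost marker with lost cells.

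The checklist needs an explicit instruction: "Absent, patchy or misplaced WT1 or ALDH1A2 does not by itself mean damage or poor technique." Unless my controls validate those stains, the mesothelium entry will read "not assessable", with no coverage percentage.

If my supervisor chiefly cares about that layer, I will propose uncultured lungs. The other options are a time course starting at dissection, to see whether shorter cultures keep the markers, or an independent lineage label that we validate first.

Finally, I will ask a colleague to grade coded control slides. If they fail, I will rewrite the criterion or drop the marker. The evidence behind my expectations is thin, with onset and cause unknown, so any change of medium or duration means checking again.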